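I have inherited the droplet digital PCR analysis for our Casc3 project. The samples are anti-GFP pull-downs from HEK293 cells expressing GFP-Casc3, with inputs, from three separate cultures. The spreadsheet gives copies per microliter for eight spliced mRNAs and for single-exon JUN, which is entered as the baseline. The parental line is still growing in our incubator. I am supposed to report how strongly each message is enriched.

Dividing by JUN would shrink every enrichment by whatever factor JUN itself exceeds true background. Casc3 crosslinks to single-exon RNAs as a group, though less than to spliced ones, and counting molecules in droplets cannot repair a bound reference.

What I need is the same anti-GFP pull-down from parental cells, with matching lysate amounts and washes. I will count all nine amplicons in both lines, adding a second intronless message and no-RT wells.

After correcting for dilutions, percent input is 100 × f × IP copies / input copies, with f being input volume over lysate volume per IP. Each amplicon's enrichment is its tagged recovery over its parental recovery. I will show both and summarize log ratios across cultures. If parental droplets are too few to quantify, using the quantification limit gives me a minimum enrichment.

Some intronless messages look negative in other people's hands, so JUN could be harmless here. I will believe that if its recovery is close to parental and stays put after verified depletion of the fusion.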